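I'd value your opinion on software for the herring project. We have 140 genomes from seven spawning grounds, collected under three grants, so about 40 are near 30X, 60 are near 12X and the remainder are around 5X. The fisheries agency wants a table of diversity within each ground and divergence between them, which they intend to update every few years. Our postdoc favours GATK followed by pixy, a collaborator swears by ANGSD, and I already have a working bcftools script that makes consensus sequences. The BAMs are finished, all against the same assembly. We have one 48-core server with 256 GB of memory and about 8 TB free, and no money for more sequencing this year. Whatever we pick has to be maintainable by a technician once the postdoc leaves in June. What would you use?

I'd use ANGSD, because hard calls at 5X miss heterozygotes and could make differences between grants look biological.

- Downsample copies of the BAMs to about 5X, and do likewise for future samples.
- Freeze one site list, including invariant sites and excluding repeats and abnormal depths.
- Run each ground with -GL 1 -doSaf 1 -minMapQ 30 -minQ 20, without SNP or frequency filters. Use realSFS (folded) and thetaStat for Hudson's FST and diversity, working by chromosome to fit memory.
- Report the large inversions separately, as they can dominate herring divergence.

Check a PCA for grouping by grant, and have the technician run a containerised version before June. GATK with pixy is better if every ground has ten or so fish at 12X or more and you drop the rest, provided distance to the reference has levelled off by that depth. Skip the consensus route, even restricted to sites called in every fish, since that filter can selectively discard variable sites.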